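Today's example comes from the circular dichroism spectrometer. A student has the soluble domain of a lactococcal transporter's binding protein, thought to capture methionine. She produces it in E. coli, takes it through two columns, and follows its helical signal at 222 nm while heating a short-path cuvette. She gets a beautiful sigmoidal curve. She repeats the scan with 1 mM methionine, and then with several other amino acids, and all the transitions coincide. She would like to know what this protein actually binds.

You may be tempted to hand her a different shelf of chemicals. But think about where that protein has been. It folded in a cell full of amino acids, and it may still be holding one. Whether we watch unfolding with a dye or with polarised light, that history is the same. A routinely purified sample can look indifferent to its own ligand, yet melt about ten degrees higher with it once thoroughly dialysed.

Some of you will object that excess ligand should stabilise even an occupied protein. Equilibrium theory does predict that. Nevertheless, stripping can reveal binding that was missed, so do the experiment.

First, she should dialyse through about four changes of buffer with vigorous stirring. Why so many? Only free ligand crosses the membrane, and the free fraction is approximately KD divided by the sum of KD and the empty protein concentration. With a KD of 0.1 µM and 10 µM empty sites, that is one percent.

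Second, and this is the step to remember, she repeats the very same amino acids, using 20–40 µM protein and 1–2 mM compound. Then she covers the rest of the family, because annotations get the class right more often than the molecule.

Third, if the curves still coincide, she unfolds the sample in 6 M guanidine hydrochloride, refolds it with two dialyses, filters it and scans again. She needs a cooperative transition, although that cannot prove the pocket is empty.

Fourth, anything moving by about two degrees goes to titration calorimetry with its chemical relatives, since a bigger shift need not mean tighter binding. A stoichiometry far below one suggests leftover ligand or inactive protein, so she strips further and sees whether it climbs.

Only if stripped protein stays unresponsive does she change compound class. Our knowledge here comes from few proteins, and continued silence could mean an untested ligand, stubborn occupancy or poor refolding. Mass spectrometry can help her check occupancy.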